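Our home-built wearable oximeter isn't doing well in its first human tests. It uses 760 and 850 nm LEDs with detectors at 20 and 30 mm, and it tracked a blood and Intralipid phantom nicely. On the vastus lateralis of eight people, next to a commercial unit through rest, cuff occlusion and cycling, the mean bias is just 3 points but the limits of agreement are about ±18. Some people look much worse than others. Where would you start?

I'd start with fat thickness. Your phantom was presumably uniform, but thighs are layered, and your two distances may sample less muscle than the commercial unit does. Measure fat under both probes by ultrasound or calipers, and plot each person's error against it, separately for rest, occlusion and cycling.

If error tracks thickness, try a two-layer correction or wider spacing, such as 30 and 40 mm. Failing that, specify a thickness limit.

Also check each person's difference-against-mean plot for a slope or clipping. Oximeters can agree at rest yet scale desaturation differently, which a small mean bias hides and no constant offset fixes.

If readings jump on reapplication, suspect unequal detector coupling or light leakage, and add a black foam barrier. If darker skin reads worse, check the far detector's signal against its LED-off level. Errors confined to cycling suggest movement.

Swap the probe positions and repeat the commercial measurement too, since it isn't a gold standard and its own variability contributes to that ±18.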